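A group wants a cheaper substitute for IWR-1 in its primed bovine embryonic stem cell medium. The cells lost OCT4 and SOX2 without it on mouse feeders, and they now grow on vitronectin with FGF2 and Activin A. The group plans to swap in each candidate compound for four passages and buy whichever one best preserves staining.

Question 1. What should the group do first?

Retest whether IWR-1 is still needed. Compare IWR-1, 3 µM CHIR99021, both and neither for four to five passages, then stain.

Question 2. Why could the original plan mislead?

IWR-1 probably counters WNT from feeders. On vitronectin with these growth factors, OCT4 and SOX2 can persist without it, so useless substitutes would pass.

Question 3. What would show that no substitute is needed over this period?

Markers would disappear only with the WNT activator CHIR99021 alone. Results vary between laboratories, so check this in your own line.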